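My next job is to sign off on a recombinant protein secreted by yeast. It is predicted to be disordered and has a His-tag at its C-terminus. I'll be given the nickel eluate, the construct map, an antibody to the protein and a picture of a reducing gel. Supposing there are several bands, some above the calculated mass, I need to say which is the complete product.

The customary move is to pick the top band and trust the resin to have selected tagged chains, but neither step establishes length. In this kind of protein, fragments carrying O-linked mannose can run above the intact calculated mass, and fragments with no tag can copurify even under denaturing conditions. I need evidence from each end.

For the C-terminus, I'll run reduced eluate on paired anti-His and anti-target blots. A similar amount of tagged control goes beside it so that a missing tag signal means something. Target without tag points toward truncation.

For the N-terminus, I'll send the major bands for sequencing, making sure the top one is among them. A workable transfer is onto 0.2 µm PVDF in 10 mM CAPS, pH 11, with 10% ethanol, at 100 V for one hour. I should allow for several starts within one band. Counting residues from each start to the construct's end and multiplying by about 110 Da gives its maximum polypeptide mass.

I'll sign off only on a band that starts correctly and retains its tag.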